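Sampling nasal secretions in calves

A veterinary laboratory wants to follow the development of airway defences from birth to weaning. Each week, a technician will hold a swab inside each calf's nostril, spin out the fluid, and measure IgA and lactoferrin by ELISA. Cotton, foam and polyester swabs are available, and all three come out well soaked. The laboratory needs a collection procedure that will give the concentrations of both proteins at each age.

Choose the swab separately for each protein. Absorbents retain proteins selectively, so a material that releases IgA may hold back lactoferrin. Using one type throughout merely repeats the loss. If that loss is proportional, age trends may survive, but concentrations will be understated and weak samples may become undetectable.

Aspirate secretions from about twenty calves. Divide each sample into 300 µL aliquots, one per material and one control. Load them into 0.45 µm centrifugal filters containing comparable amounts of absorbent, with none in the control. Spin at 13,000 × g for ten minutes at 4°C, checking that the fluid passes through. Assay both proteins, keeping matched aliquots on one plate, and convert the readings with a standard curve.

Recovery (%) = 100 × concentration with absorbent / control concentration.

For each protein, adopt the material whose recovery is high and steady in both weak and strong samples. One swab can serve both assays only if it passes for both. Otherwise, collect two and keep their fluids apart. Repeat the check whenever the brand, species or protein changes.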